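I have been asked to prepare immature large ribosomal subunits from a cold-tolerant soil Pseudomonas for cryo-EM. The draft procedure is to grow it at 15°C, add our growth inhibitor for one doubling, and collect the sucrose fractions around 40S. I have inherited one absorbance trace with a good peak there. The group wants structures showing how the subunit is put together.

Before I book the microscope, what tells me these particles are being built? I only know how fast they sediment. Even vancomycin, which acts on the wall, can leave cold E. coli with a 40S particle after a doubling, perhaps because cells lyse. That is poorly established, and I cannot assume it for this organism, but I could end up reconstructing debris.

Harvest time matters most. I will supply [14C]-uridine with the inhibitor and take cells at 1%, 15% and 100% of a doubling. Parallel flasks will get vehicle, a translation blocker and a wall-active drug that inhibits this strain. If that last flask develops a peak, or turbidity drops, I will work from earlier harvests.

Next I need composition. Gaps in a density map could represent proteins lost or proteins not yet bound, so I want mass spectrometry to show assembly factors.

Finally, I will remove the inhibitor and chase with 1000-fold unlabeled uridine beside a vehicle chase. An early, factor-bearing particle whose label reaches mature ribosomes deserves grids.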